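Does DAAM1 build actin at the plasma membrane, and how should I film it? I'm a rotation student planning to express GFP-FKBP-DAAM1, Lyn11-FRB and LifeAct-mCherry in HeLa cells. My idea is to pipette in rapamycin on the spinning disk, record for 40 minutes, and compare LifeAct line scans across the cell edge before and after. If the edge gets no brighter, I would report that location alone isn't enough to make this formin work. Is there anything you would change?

Yes, change the drug addition to 1 µM rapamycin plus 500 nM latrunculin A. With your cells and anchor, rapamycin by itself hardly moves this fusion even in an hour, because intact actin restricts it. Your unchanged line scans would come from a formin that had mostly never arrived. Once latrunculin takes the network apart, DAAM1 can reach the anchor.

Keep an eye on both channels. A reasonable cue for washing is that LifeAct has collapsed into little spots and GFP clearly outlines the cell, usually after 15–20 minutes. Some green may remain inside. Take frames often, since the spots survive only about five minutes when rapamycin is present.

Next, exchange into medium with 1 µM rapamycin and no latrunculin, and start filming straight away. Expect actin to accumulate at the membrane and decline in the middle of the cell.

Actin also regrows without recruitment, forming a cytoplasmic network, so a simple before-and-after comparison won't do. Give a second dish the same latrunculin pulse and wash with no rapamycin, and compare your line scans against that dish.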